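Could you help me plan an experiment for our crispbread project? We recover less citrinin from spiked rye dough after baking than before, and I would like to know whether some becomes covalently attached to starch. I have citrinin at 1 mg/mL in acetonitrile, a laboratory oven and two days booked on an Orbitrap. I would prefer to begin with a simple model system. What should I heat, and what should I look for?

Use starch itself. The convenient substitute, methyl glucoside, can consume citrinin while giving at most traces of identifiable conjugates, so a negative result would settle nothing.

1. Combine 100 mg soluble starch, 100 µL water and 200 µL of your stock in triplicate. Include starch-only and citrinin-only controls.
2. Evaporate overnight and heat uncapped for 60 minutes at 140 °C.
3. Digest with 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C.
4. Cool, mix 200 µL supernatant with 800 µL acetonitrile, and centrifuge for 10 minutes at 15,000 g.
5. Dilute with water to 40% acetonitrile for reversed-phase LC with positive electrospray.

The intact ester is barely visible, so search for citrinin + sugar − H₂O − CO₂. This gives [M+H]⁺ at 369.1544 for one glucose unit, 531.2072 for two and, less certainly, 693.2600 for three.

Accept peaks within 5 ppm that elute before citrinin, exceed twice the digested starch blank and are absent from citrinin heated alone. Report them as tentative, since these structures lack NMR confirmation.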